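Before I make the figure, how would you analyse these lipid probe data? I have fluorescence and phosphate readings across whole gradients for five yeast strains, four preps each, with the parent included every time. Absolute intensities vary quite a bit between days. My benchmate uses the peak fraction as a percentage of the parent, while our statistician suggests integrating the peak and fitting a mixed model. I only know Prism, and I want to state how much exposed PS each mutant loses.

I'd integrate the peak, as your statistician suggests, because a single fraction is sensitive to small gradient shifts. With complete data, repeated measures ANOVA in Prism gives essentially the same answer as the mixed model.

To state PS loss, you also need a PS-free baseline, or either method will understate it. With Lact-C2 on secretory vesicles, background may exceed half the parent's signal in synthetic medium. Its size is uncertain, so measure it alongside the parent using cho1Δ with the same probe and medium, plus 1 mM ethanolamine.

- Define the peak window by one rule for all strains, ideally using markers. Subtract buffer blanks, then divide summed fluorescence by summed phosphate.
- Take log10 of each ratio, since day effects are usually multiplicative. Enter these in a Column table, with strains as columns and prep days as rows, so n is four.
- Run repeated measures one-way ANOVA with Dunnett's comparisons against the parent. With so few preps, I'd assume sphericity. If values are missing, use Prism's mixed-effects option.
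- Convert each mutant minus parent difference, d, to percentage signal loss as 100 × (1 − 10^d), and do likewise for the confidence limits. A difference of −0.30 means 50% less signal. Check the sign, as Prism may subtract the other way.
- Estimate percentage loss of exposed PS per prep as 100 × (1 − r) / (1 − b), where r and b are the unlogged mutant and cho1Δ ratios as fractions of their same-day parent. Test mutants against cho1Δ too.

Plot each prep's corrected loss, with the mean and 95% interval, beside a representative gradient. Keep the testing on the log values, since setting the parent to 100 removes its variance.

The estimate assumes equal background across strains and linear binding, so ideally check linearity with a liposome calibration. Without the baseline, report only loss of probe binding per phospholipid.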